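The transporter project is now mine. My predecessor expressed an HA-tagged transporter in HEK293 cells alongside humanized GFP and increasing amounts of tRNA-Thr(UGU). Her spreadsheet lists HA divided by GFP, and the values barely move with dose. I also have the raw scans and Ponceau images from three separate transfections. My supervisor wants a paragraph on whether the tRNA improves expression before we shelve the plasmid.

A level ratio could mean that neither protein changed or that both went up together. The second is plausible here. This tRNA is scarce in HEK293 and can boost humanized GFP, although that gene mostly uses a threonine codon assigned to a different tRNA. I can't clear the control by reading its codons.

So I'll go back to the scans. For each lane I'll divide HA by Ponceau, then divide by the same quantity at zero dose. I'll repeat that for GFP and average the three transfections, because Ponceau corrects only for loading. If both curves climb, the spreadsheet cancelled a real gain. If both are flat, her ratio was fine.

A shared climb could also reflect better delivery, so I would then check plasmid uptake. I'd also want a titration without the transporter, an unrelated tRNA in separate wells, and both mRNA levels before calling it translational.

This behavior is only established for this tRNA in these cells, and I need our own numbers for its size. The plasmid stays out until I have them.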